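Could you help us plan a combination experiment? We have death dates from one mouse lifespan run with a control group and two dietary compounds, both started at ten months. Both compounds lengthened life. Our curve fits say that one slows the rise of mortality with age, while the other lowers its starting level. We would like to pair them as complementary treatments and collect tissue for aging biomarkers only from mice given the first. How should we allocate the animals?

Hold off on that allocation, because it depends on two labels that could change in your next cohort. In a Gompertz fit, log HR(t) = Δlog(a) + Δb·t, so baseline a and slope b can offset each other. Some extra early deaths on treatment can resemble slower aging. The overall benefit may repeat while a highly significant split does not.

1. Justify the pairing with Cox hazard ratios and survival curves.
2. Run control, each compound alone, and the combination. The single-compound arms then provide your independent replication.
3. Bank tissue from separate mice in all four arms, since you cannot yet say which compound, if either, slows demographic aging.
4. Fit the old and new cohorts separately, counting time from first dosing.
5. Compare each compound's slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do the same for baseline effects.

Keep a label only if the effect returns with similar direction and size. Nobody knows well how often such labels fail, so choose a design that stays useful if both do.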